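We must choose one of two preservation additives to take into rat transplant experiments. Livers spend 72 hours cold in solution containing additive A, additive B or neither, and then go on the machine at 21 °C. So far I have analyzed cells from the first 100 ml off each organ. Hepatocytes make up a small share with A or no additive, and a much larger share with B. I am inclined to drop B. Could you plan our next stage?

Keep both additives for now, because B could be the one that works. After severe cold injury, few intact hepatocytes appear at first and many emerge later. An additive that reduced the injury to a moderate level could therefore raise the early share. Your present samples cannot distinguish that from harm.

Make the choice from cells that accumulate during recirculation. Rerun all three arms with fresh and 24-hour reference livers. After diverting 100 ml, recirculate roughly 400 ml for three hours at matched pressure limits, and take the mixed perfusate ahead of any rinse. Concentrate at 200 g and stain within the hour. Score 100 × ASGR1-positive, CD45-negative, SE1-negative cells / all whole nucleated cells, and record absolute numbers.

Confirm that the untreated groups rise in order of storage time. Then favor an additive that lowers the share relative to untreated 72-hour livers, provided aspartate aminotransferase, bile and oxygen uptake agree. Expect considerable scatter between animals. This score has not been shown to predict graft survival, which your transplants must test.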